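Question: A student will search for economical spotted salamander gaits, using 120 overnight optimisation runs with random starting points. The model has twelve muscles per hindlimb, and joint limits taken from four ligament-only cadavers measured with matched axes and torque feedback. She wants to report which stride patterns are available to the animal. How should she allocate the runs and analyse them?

Model answer: Every run inherits one boundary, estimated from a few dead specimens. Replication cannot reveal an error that all replicates share, and a small sample's extremes may omit much that other individuals can do.

Here, all 120 runs could agree merely because strongly extended strides were forbidden, and she would wrongly declare those strides unavailable.

Cadaver limits do not cap living movement. Limited evidence shows that salamanders can walk with around 20° more hip extension, for unresolved reasons, while cadavers can disagree by upwards of 40°.

She should therefore divide the runs, for example using 60 starting points once with measured limits and once with limits widened according to the variation among her specimens. Bone overlap and disarticulation stay forbidden. She should report both sets, and treat gaits appearing only in the widened set as open possibilities, to be judged against poses recorded in living animals.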